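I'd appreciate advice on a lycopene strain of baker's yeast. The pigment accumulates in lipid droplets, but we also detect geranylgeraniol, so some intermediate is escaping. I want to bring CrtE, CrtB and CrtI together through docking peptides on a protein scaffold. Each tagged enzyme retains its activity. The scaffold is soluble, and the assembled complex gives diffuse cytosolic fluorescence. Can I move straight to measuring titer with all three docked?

Your complex sits in the cytosol, and only the pigment occupies the droplets. Grouping enzymes can backfire when several are anchored on droplets, where they appear to compete for surface. That penalty varies between labs, so such designs need checking against their best single fusion. Your enzymes take up no droplet surface, which removes that reason to screen them singly. Go ahead with all three docked. Grow replicate cultures beside a strain carrying the same tagged enzymes without the scaffold, then compare lycopene and geranylgeraniol per gram of dry cells. Keep the scaffold if lycopene rises.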